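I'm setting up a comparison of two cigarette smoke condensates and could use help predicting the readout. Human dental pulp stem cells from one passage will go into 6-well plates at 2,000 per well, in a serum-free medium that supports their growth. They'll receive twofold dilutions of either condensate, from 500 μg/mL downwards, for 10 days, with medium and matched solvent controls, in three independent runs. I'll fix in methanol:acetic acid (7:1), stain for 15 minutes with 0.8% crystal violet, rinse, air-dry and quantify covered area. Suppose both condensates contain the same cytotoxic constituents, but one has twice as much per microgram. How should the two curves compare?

Two thousand cells in roughly 10 cm² is sparse, and an assumed 2 mL at 500 μg/mL supplies about 0.5 μg of condensate per cell, with no serum to bind it. Sensitivity could therefore be much greater than in dense cultures. However, the stronger condensate at any concentration delivers the same toxicants per cell as the weaker at twice that concentration. Density should move both curves together, as should evaporation or adsorption of those shared constituents, leaving their separation intact.

Saturation could hide part of the response. With a rough doubling time of 30 to 48 hours, ten days allows five to eight doublings, giving about 60,000 to 500,000 cells if all grow. Colonies may merge and mask mild inhibition, while the highest doses may clear the wells. Both limits affect equivalent doses equally, so the series only needs to extend low enough to capture the transition. Ten concentrations would reach about 1 μg/mL.

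The curves should have the same shape on a logarithmic concentration axis, with the stronger condensate shifted left by one twofold dilution and its IC50 about halved. For example, its coverage at 31.25 μg/mL should match the weaker condensate's at 62.5 μg/mL. Coverage at a given dose need not be halved, and the curves will converge at both plateaus.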